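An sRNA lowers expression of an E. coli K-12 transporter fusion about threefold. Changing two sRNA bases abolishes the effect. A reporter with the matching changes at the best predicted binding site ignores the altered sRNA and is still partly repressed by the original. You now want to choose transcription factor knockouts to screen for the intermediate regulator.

Postpone the screen, because there may be no intermediate. Those sRNA bases could pair at two sites, and you repaired only one. The untouched site could also explain the lingering wild-type repression.

Mask the best hit and search the whole leader and early coding region for complements to the 10–15 sRNA nucleotides around the mutation, accepting weak matches and wobble pairs. Compensate the candidates singly and together, then test each reporter with empty vector and both sRNAs. If the combined reporter switches its preference to mutant sRNA, pairing is direct and the screen is unnecessary.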